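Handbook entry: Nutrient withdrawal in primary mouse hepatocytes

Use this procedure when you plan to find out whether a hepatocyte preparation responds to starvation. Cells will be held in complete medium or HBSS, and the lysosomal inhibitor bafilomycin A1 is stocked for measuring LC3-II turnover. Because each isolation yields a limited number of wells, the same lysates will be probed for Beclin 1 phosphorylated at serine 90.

Most people would first conserve cells by reading phospho-S90 from the bafilomycin wells. However, 100 nM for 3 hours induces this phosphorylation in fed HeLa, MCF7 and U2OS cells, and a raised reference can make starvation look weak. Whether hepatocytes do the same is unsettled, so start with this layout, which includes a check.

1. Prepare fed and starved wells, each with vehicle or bafilomycin. Flux and signaling need different comparisons.
2. Lyse all wells together with phosphatase inhibitors, to preserve the phosphorylation.
3. Read flux from the LC3-II difference between drug and vehicle in each medium, since that reflects material spared from degradation.
4. Express phospho-S90 relative to total Beclin 1, so that changes in protein abundance don't pass for signaling.
5. Compare that ratio in fed vehicle, fed drug and starved vehicle wells. This shows whether the drug raises it in hepatocytes, and how any rise compares with starvation.
6. Report starvation signaling from the two vehicle conditions, whatever the check shows, because neither can carry a drug effect.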